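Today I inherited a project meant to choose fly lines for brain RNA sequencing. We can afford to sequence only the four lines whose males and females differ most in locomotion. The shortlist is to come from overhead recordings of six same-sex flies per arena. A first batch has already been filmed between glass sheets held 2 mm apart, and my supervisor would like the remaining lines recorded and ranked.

A ceiling this low changes locomotion in both sexes, and roughly half again as much in females. I could therefore spend our sequencing budget on the lines most sensitive to cramping. I will film everything at 3 mm, including the first batch, without gambling on an intermediate gap. Extra identity errors are tolerable because each single-sex video yields one average, though I will verify that on several corrected recordings. I will examine wall and centre separately, since totals can mask shifts. Support for 3 mm covers just one strain, so our largest lines also get checked at a second height.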